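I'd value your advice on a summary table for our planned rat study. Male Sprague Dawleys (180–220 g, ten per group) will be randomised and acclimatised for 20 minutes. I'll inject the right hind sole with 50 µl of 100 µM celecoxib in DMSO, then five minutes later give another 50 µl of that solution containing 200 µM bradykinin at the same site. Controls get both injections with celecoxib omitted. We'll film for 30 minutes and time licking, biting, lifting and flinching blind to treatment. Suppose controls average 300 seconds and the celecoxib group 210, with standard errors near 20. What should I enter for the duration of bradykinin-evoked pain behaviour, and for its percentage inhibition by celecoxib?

Licking, biting, lifting and flinching report a sore paw, whatever made it sore. Each paw here receives 10 nmol of bradykinin, but also two punctures and 100 µl of apparently undiluted DMSO. The question is therefore what a rat would do if the bradykinin were left out.

The needle and a similar volume of saline would probably cause only brief attention to the paw. Neat DMSO is different: it is extremely hyperosmolar, disrupts membranes and irritates tissue, and the second dose enters a site already injured by the first. Bradykinin is degraded rapidly and its overt effects should be concentrated in the early minutes, whereas solvent injury can persist throughout filming. A substantial response without bradykinin is therefore plausible. Concentrated DMSO can also impair nerve conduction, so it may alter the bradykinin response as well as add to it.

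Matching the vehicle makes the comparison between groups fair, but does not reveal this background. For illustration, if the injections alone produced 150 seconds and celecoxib left that unchanged, the bradykinin component would fall from 150 to 60 seconds, a 60% inhibition. Even a 75-second background would make it 40%. Alternatively, celecoxib might remove 90 seconds of solvent-induced inflammatory pain without affecting the bradykinin response. All of these give the same observed means.

Neither requested entry can be determined from this design. The table can report total pain behaviour after bradykinin plus DMSO as 300 ± 20 seconds in controls and 210 ± 20 with celecoxib, a reduction of 90 seconds (standard error about 28), or 30% of the total. Bradykinin-specific figures require matched groups without bradykinin, both with and without celecoxib. As the study has not yet run, the vehicle should also be changed to a mostly aqueous one with the minimum cosolvent needed to keep celecoxib dissolved.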